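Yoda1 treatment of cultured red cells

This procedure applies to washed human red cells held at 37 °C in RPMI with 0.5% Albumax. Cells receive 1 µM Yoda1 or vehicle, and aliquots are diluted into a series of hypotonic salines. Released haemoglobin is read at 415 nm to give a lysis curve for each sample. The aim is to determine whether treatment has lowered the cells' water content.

1. Schedule 6- and 24-hour samples, because dehydration takes about 6 hours to show in this medium.
2. Sample at 0.5 and 3 hours too, expecting overlap with vehicle. Stopping here would miss the response.
3. Treat parallel cells in saline containing 2 mM calcium. They should shift within 30 minutes, confirming that the drug works.
4. Subtract the donor- and time-matched vehicle's half-lysis tonicity from each treated value. Negative differences indicate dehydration.
5. Confirm the onset in a pilot, since supporting evidence is sparse and fresh and precultured cells may differ.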